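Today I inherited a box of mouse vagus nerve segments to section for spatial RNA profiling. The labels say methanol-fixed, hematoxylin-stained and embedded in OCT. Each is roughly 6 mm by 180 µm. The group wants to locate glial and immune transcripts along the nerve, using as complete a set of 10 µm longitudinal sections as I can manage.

My margin is tiny. Full-length sections number about (d − L tan θ)/t, for diameter d, length L, tilt θ and thickness t. That gives me 18 if level, seven at 1°, and none at 1.7°. I cannot trust a nerve to have frozen that level, and facing or capping its block won't move it. I need to transfer it onto a plane made by the blade.

I'll freeze OCT on the chuck, plane an area larger than the nerve, lock the head and mark the chuck's position. Next I'll recover the nerve cold and strip away the old OCT, since any lump underneath would tip it again. It must touch the bed everywhere, with just enough softening to relax any bow. I'll cover it with chilled OCT and freeze it straight away.

After retracting the head, reseating to my mark and letting the temperature settle, I'll collect from the first stained trace. Both ends should emerge within a few cuts. Evidence on RNA safety is limited, so I'll first compare integrity in pooled sections from transferred and untouched spares.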